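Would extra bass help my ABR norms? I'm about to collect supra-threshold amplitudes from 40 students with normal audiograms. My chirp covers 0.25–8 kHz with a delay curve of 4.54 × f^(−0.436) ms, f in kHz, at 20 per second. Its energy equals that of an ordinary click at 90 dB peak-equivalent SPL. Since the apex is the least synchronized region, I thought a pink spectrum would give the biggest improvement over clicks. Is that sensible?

The pink tilt at such a high level is the snag. Against matched clicks, pink and white both gain around 40% below 0.5 kHz, but pink sacrifices up to a third basally, most likely because loud bass also drives the base, out of time with the treble. Even wave V benefits less.

If you need a tilt, record clicks and chirps with both spectra, and isolate the base by subtracting responses in matched noise highpassed at 2 kHz from quiet ones. If your tilt loses nothing there and equals white's benefit in quiet, keep it. Otherwise, collect your norms with white.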